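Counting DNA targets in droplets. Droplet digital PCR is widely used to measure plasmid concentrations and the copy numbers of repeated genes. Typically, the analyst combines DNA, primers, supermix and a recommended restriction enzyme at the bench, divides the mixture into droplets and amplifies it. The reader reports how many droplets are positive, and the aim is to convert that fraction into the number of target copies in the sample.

First verify that your enzyme cuts in your supermix at your working temperature. Incubate parallel mixes for 15 minutes at room temperature and 37 °C, then run them on agarose alongside uncut DNA and a conventional digest. Adopt a condition matching that digest before generating droplets. A supplier's recommendation is insufficient: in QX200 EvaGreen Supermix, HindIII-HF and BamHI-HF may barely cut until warmed, whereas ScaI-HF cuts at room temperature, though not always completely. Uncut templates can read low because linked copies share droplets and supercoils amplify poorly. Evidence covers only this formulation, so test each combination.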